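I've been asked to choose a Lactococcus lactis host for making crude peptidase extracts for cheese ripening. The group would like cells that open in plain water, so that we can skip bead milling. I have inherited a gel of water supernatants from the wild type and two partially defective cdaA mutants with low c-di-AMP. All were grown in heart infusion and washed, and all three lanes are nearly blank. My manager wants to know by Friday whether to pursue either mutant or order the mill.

The words that stop me are "grown in heart infusion." Low-c-di-AMP cells from that broth can hold together in water, as can cells from GM17, so this gel cannot rule out either host. Growth conditions probably set the turgor the cells bring to the shock, although that explanation is unproven. I need to see them after unsalted glucose-yeast extract broth (GY) before I recommend a purchase.

1. I'll raise starters in GM17 at 30°C without shaking, salting them only if a strain needs it.
2. For each liter of GY, I'll use 13.3 g yeast extract, 13.3 g glucose and 10 mL of 0.1 M K2HPO4. NaCl stays out, since washing doesn't undo its protection.
3. I'll inoculate all three strains at 1:100 and grow them to an OD600 near 0.5. Extra mutant tubes with 0.05, 0.1, 0.15 and 0.2 M NaCl will be my rescue controls.
4. I'll collect 1.5 mL at 12,000 × g for 3 minutes.
5. I'll wash once in 0.1 M K2HPO4 (brought to pH 6.5 with phosphoric acid) plus 10 mM MgSO4, and once in a tenfold dilution of it, with 1-minute spins. I'll save both washes.
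6. I'll take each pellet up in 100 µL of pure water, start a 3-minute spin at 17,000 × g within a minute, and run 20 µL of supernatant on agarose.

A promising host should give brighter DNA and rRNA bands than the wild type, and these should fade after salted growth. If a mutant won't grow in GY, I'll find the least salt it needs and give the wild type the same. If everything is blank again, I'll examine the washes and try another medium.

Support for this effect is narrow and qualitative, so my own gel has to decide. Bands won't tell me enzyme yield, either. I'll measure released peptidase activity before saying we can do without the mill.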